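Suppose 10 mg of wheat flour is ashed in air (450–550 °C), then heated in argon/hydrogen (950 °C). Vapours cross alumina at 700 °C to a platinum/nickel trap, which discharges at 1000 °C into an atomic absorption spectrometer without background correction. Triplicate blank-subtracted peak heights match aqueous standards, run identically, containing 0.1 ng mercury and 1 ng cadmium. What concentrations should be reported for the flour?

Let's start with the arithmetic. We have 0.1 ng of mercury in 10 mg, which is 10 ng/g, and 1 ng of cadmium, which is 100 ng/g. If those were wrong despite clean blanks and tight triplicates, we would look for something flour does that an aqueous standard doesn't.

Our first candidate is smoke, because without background correction any scattering or molecular absorption counts as metal. But we burn off the organic matter in air, pass the products over hot alumina and collect the metals before measuring them. To fool us, an interferent would have to survive that treatment, stay on the trap and leave with the metal. Little should do so, since the combustion gases have passed before the trap is fired.

Next we ask whether metal goes missing. Mercury leaves during ashing, but that vapour goes to the trap as intended. Cadmium largely stays in the ash at 450–550 °C, and flour has little chloride to encourage early loss. We are left with roughly 50 to 200 µg of ash, a very thin residue from which hydrogen at 950 °C should release cadmium efficiently.

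Finally, peak height depends on release rate, and flour may give up its metals more slowly than a dried droplet. That would matter if we measured directly from the sample boat. Here both peaks come from the same trap heated in the same way, so the earlier difference in timing is erased. A certified flour would document recovery, but we have no reason to expect a large bias or apply a correction.

We should report 10 µg/kg mercury and 100 µg/kg cadmium, equivalent to 0.010 and 0.10 mg/kg, for the flour as weighed.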